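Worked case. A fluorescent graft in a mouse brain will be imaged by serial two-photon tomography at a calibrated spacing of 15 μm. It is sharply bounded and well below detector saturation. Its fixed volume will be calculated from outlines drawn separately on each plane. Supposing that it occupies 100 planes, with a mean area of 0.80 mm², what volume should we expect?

Bright grafts raise the worry of inflated outlines, but a sharp, unsaturated boundary can be traced reliably.

The calculation also combines images taken over many successive cuts. Slight sideways movements, probably caused by the blade, can build up through such a series and make an upright object appear tilted. To corrupt a measurement, however, they need it to depend on where one plane lies laterally relative to another.

Here each plane contributes only an area. Sliding an outline sideways changes neither that area nor the spacing between planes, just as pushing a deck of cards askew leaves its volume unchanged.

Sum the areas and multiply by the spacing as usual. The expected volume is 100 × 0.80 mm² × 0.015 mm, or 1.2 mm³.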